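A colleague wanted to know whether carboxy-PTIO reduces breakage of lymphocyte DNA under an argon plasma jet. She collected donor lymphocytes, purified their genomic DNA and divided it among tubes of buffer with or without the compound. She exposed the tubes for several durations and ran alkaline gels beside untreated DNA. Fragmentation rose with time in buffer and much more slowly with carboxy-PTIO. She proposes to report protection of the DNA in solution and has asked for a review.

The pairing of carboxy-PTIO and lymphocytes deserves a moment's thought. When intact lymphocytes are incubated with it, the compound alone can produce comet damage of around 60%, which plasma does not alter, and any protection is hidden. That behaviour is not established generally, and some other cells and assays show no harm, so anyone treating cells should check an unexposed, scavenger-only sample of their own.

Here, however, the DNA was purified before it met the compound. No living cell was present to be injured, and the material's origin in lymphocytes makes no difference. It is naked DNA, just as a plasmid is, and her ordinary comparison answers her question.

She should go ahead. She can estimate break frequency from each lane's fragment sizes relative to untreated DNA, plot it against exposure time, and compare the slopes with and without carboxy-PTIO across her replicates. Over the linear range, one minus the ratio of the scavenger slope to the buffer slope gives the fraction of damage prevented. Her conclusion that the compound protects DNA in solution stands as proposed.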